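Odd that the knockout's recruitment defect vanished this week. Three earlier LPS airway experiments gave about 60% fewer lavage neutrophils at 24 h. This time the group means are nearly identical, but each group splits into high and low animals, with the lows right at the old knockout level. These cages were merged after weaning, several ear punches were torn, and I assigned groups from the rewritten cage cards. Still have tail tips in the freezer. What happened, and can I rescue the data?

Most likely the genotypes got mixed up when the cages were merged and the cards rewritten. Two mixed groups would give exactly this pattern, and the data are probably recoverable.

Have someone blind to the counts genotype the tails, with known wild-type, heterozygous, knockout and water controls. What matters is whether each tail can be tied to its lavage sample. Tails taken at harvest should be fine. If they date from weaning, their labels depend on the same torn punches, so genotype leftover lavage cells, lung or cytospin scrapings instead.

- If the lows are knockouts and the highs wild type, regroup every animal by verified genotype and document the correction.
- If highs and lows occur in both verified genotypes, suspect uneven LPS delivery, since a partly swallowed dose gives low counts. Lavage cytokines or weight loss can support that, and the fix is a repeat with oropharyngeal or intratracheal dosing.
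- If the split follows recovered volume, cage or sex, address that variable in the repeat.

Exclude any animal whose identity you can't establish, and never infer genotype from its neutrophil count. If many are untraceable, repeat the cohort, as your three earlier experiments still stand. From now on, take a confirmatory tail tip at harvest, labeled with the same number as the lavage tube.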